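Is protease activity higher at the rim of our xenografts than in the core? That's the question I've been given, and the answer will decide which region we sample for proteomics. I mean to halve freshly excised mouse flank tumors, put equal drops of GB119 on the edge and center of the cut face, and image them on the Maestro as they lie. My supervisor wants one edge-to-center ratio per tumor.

A ratio of total Cy5 would include unreacted probe in both terms. That could flatten a real difference, or create one if liquid collects at the rim. Helpfully, tumor-activated GB119 is shifted in spectrum from the intact form, though I shouldn't lean hard on a single example that lacks any measurement of the shift.

I'll make an intact reference from probe in a tube and on skin immediately after spotting, and an activated one from tumor at peak, around half an hour. After subtracting autofluorescence from each, I'll unmix them with untreated tissue and stage. My ratio is mean activated signal at the edge divided by that at the center, read at the same time.

The other half gets probe plus 100-fold excess GB111-NH2 in both regions, and I'll spot normal tissue too. Both should read lower. Nobody knows yet whether the enzyme or the surroundings cause the shift, so intact probe inside tissue might register as activated.

I'll also work through all sites without the intact component. If signals and ratios barely budge, I'll use one baseline-subtracted spectrum. Otherwise, the activated-only ratio decides our sampling, with inhibitor controls kept regardless.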